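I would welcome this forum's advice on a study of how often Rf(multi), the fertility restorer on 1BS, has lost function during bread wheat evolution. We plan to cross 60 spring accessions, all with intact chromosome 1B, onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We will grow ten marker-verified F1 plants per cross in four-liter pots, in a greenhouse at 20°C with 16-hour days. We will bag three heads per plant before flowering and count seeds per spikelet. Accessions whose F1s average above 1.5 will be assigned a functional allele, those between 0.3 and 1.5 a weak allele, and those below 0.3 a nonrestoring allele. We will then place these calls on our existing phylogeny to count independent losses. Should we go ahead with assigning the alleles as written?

The assignments hold only if differences in F1 seed set mainly reflect the accession's Rf(multi) allele. Several threats are already covered. The tester lacks 1BS, every accession supplies an intact copy, markers exclude false hybrids, and bags exclude stray pollen. Generous pots at 20°C make stress sterility unlikely, and ten plants should give a reasonably precise mean.

However, each F1 also receives the rest of the accession's haploid genome. Restorers elsewhere could conceal a dead Rf(multi) allele. Conversely, a functional allele is present in only one dose, and an unfavorable background could make it appear weak or nonrestoring. Seeds per spikelet also varies with inherent floret fertility. A common tester standardizes only half the genome, and replication simply measures the combined effect more precisely.

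Nothing stated excludes these risks, and they bear directly on the evolutionary count. Related accessions share modifiers, so a background effect could resemble a convincing loss in one clade, while scattered miscalls could each add a false independent loss.

The alleles should therefore not be assigned as written. The crosses should go ahead as a screen of restoring ability, with allele calls deferred until segregation ties the phenotype to 1BS. For each putative loss or weakening, and for restoring relatives that define it, the F1 should be backcrossed as female to the tester's maintainer, and seed set compared between marker-identified siblings with and without 1BS. Fertility confined to carriers supports a functional restorer on that arm, fertility in noncarriers indicates restorers elsewhere, and carriers that remain sterile through further backcrossing support a real loss. Because 1BS does not normally recombine with 1RS, this resolves only the arm, so calling losses independent also needs distinct haplotypes around the locus.

It is very likely that the screen will rank restoration usefully, but doubtful that all three classes will correspond to alleles, with the weak class least secure.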